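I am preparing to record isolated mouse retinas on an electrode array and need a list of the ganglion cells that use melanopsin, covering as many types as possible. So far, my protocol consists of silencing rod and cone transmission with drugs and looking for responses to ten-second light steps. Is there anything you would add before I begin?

Add a second route onto your list. Blockade alone may reveal just a third of candidates, probably because weak melanopsin currents cannot initiate spikes. While synapses still work, compare cone-matched steps of high and low melanopsin excitation, both bright enough to saturate rods. Require stronger firing late in or after the high step (p < 0.0025), with no similar gain at onset. Apply drugs afterwards, and keep anything positive in either assay, as they catch largely different cells. Success varies among laboratories, so measure your false-positive rate in melanopsin-knockout retinas.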